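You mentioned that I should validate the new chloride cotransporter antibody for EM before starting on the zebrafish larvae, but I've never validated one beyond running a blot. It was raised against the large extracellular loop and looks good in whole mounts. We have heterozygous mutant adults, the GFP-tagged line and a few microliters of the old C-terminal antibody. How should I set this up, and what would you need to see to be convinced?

I'd want membrane label in the expected cells that disappears in homozygous mutants under your actual EM conditions.

1. Incross the heterozygotes and genotype tails, fixing the rest individually. Check that the allele removes the loop, and use larvae old enough to have lost maternal protein.

2. Test fixation by fluorescence in permeabilized larvae, using 4% paraformaldehyde with 0, 0.05 and 0.2% glutaraldehyde, then titrate the antibody.

3. Confirm that staining matches the GFP line. Anti-GFP is also your EM fallback.

4. Process three wild-type and three mutant siblings together, plus a no-primary control, and count gold per micrometer of membrane blind, scoring both sides. Mutants should approach background.

5. Save the C-terminal antibody for one final comparison. It should label the same membranes, with pre-embedding gold on the cytoplasmic side. The loop antibody's will probably be outside, but an immunogen doesn't guarantee the side in fixed tissue, so I'd accept inner label that matches this pattern and disappears in mutants.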